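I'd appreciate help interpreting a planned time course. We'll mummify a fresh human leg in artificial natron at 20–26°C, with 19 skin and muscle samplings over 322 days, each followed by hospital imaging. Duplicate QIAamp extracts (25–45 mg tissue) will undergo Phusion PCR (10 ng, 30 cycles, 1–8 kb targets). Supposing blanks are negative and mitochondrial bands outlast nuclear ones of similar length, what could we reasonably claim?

A band appears only when enough template molecules remain undamaged across the whole target. As lesions accumulate, the 8 kb products should fail first and the shorter ones later, so the longest amplifiable product gives a rough measure of integrity at each sampling.

With repeated sampling and hospital visits, it is natural to wonder whether late bands could come from handlers, whose DNA on the leg would not show in blanks. The amounts make that unlikely. A piece of recently fresh tissue this size should yield roughly micrograms of DNA, whereas stray contact typically leaves nanograms or less. Your 10 ng input would then contain about 1,500 cells' worth from the leg and around one cell's worth or less from a handler. At 30 cycles with kilobase targets, that might give an occasional faint mitochondrial band, but it would not give an orderly loss by length and time that agrees between duplicate extracts. Such a pattern can be attributed to the leg.

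The comparison between genomes depends mainly on starting copy number. Each cell supplies two copies of a single-copy nuclear target but hundreds to thousands of mitochondrial genomes, with muscle especially rich in them. If only one molecule in a thousand remained intact across a given length, a reaction would hold about three usable nuclear templates but perhaps a thousand or more mitochondrial ones. Mitochondrial bands would therefore last longer even with identical damage per base, and comparing decay rates would require quantitative PCR normalised to each target's day-zero value.

You could reasonably claim that, in this leg under these natron conditions, kilobase-length mitochondrial DNA remained amplifiable for longer than nuclear DNA, as expected from its greater abundance. Report the last positive day for each target length, separately for skin and muscle.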